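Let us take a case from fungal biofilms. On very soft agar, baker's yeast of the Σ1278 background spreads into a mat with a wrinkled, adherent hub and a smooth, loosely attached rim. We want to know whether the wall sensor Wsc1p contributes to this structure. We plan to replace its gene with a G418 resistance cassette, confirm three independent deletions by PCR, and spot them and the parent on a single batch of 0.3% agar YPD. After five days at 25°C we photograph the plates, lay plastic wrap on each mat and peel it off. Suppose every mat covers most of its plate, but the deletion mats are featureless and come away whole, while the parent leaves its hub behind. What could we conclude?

We first ask whether the mutant might simply grow too poorly to build a hub, since losing a wall sensor can make cells less robust. For that to explain the result, we would expect small, stunted mats. These cover most of the plate, as the parent's do, so the cells have grown and spread well. The shared batch of plates makes differences in agar or moisture an unlikely cause, and agreement among three independent, confirmed deletions makes a chance mutation elsewhere very unlikely.

We can then read the two observations together. The photographs show that the mutant fails to develop the wrinkled central structure. The plastic wrap shows that it also lacks the population of cells that grips the agar, so the whole mat behaves like the parent's loose rim. Which signals or adhesins lie downstream is a question for another experiment.

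We conclude that, under these conditions, Wsc1p is required to form the wrinkled, adherent hub, but is not required for the mat to spread across the agar.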